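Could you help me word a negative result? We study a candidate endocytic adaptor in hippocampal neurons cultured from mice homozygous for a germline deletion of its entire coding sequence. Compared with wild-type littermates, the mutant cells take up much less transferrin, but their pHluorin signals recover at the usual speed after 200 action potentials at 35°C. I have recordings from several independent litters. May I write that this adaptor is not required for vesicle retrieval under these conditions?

Your neurons have never carried the coding sequence, so they have no leftover adaptor to sustain retrieval. The usual interpretation applies.

A blocked control can mislead when a protein is only partly removed, as after knockdown or recent Cre deletion. With clathrin, a quarter of the normal amount can support retrieval while transferrin uptake fails, and retrieval collapses only near an eighth. Reports on that threshold are mixed, and anyone depleting clathrin should check by plotting both processes against residual protein. Your mutant is already at zero, so a depletion series would add nothing.

Go ahead with the genotype comparison. Normalize traces as (F − baseline)/(peak − baseline), fit the initial decay in percent per second, and average within each independent culture. Report the difference from littermates with a confidence interval, alongside the routine genotyping. If the interval excludes a meaningful slowing, write that the adaptor is not required for retrieval with this stimulus and temperature. That wording leaves room for other proteins to compensate in the knockout.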